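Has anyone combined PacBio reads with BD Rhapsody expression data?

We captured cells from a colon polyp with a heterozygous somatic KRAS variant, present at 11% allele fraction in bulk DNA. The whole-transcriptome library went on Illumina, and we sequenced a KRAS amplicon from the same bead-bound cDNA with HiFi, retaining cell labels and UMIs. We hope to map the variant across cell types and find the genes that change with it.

An accurate read does not prove that its molecule existed in the cell it names. Pooled PCR can join a cell label to another transcript, and HiFi would read that product faithfully. Matching labels and taking a consensus may therefore overcall mutants. The evidence is thin, comes from nanopore data and leaves the cause unproven, so compare your own calls with the roughly 11% to 22% that bulk DNA predicts.

Produce a permissive genotype table from all variant-spanning reads with a retained cell label. Produce a strict table from only those whose label and UMI occur together in Illumina reads assigned to KRAS. For both, form quality-weighted consensuses per UMI and merge them per cell.

Map the variant across cell types with the strict table, withholding judgment where calls are scarce. Because it sacrifices real molecules, switch to the permissive table for expression tests inside established carrier types, and make sure both tables agree on direction.

If strict mutants turn up somewhere surprising, such as macrophages, examine DNA before excluding them. Single-cell DNA is best, because sorted fractions can be impure.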